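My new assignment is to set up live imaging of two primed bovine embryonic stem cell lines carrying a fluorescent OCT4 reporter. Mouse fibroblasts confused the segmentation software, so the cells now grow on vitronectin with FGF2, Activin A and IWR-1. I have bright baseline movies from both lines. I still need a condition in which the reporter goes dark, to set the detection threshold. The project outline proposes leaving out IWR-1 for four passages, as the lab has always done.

That negative control dates from when the fibroblasts were still in the dish. IWR-1 probably counters WNT from feeders, though that source is inferred. On vitronectin with FGF2 and Activin A, OCT4 and SOX2 can persist without it for at least four passages. I could end up calibrating "dark" on positive cells, or blaming a sound reporter.

I will give each line four treatments: 2.5 µM IWR-1, no compound, 3 µM CHIR99021 to activate WNT, and both together. FGF2 and Activin A stay at 20 ng/mL each. A separate dish on feeders without IWR-1 will show whether the old control still works there. After four to five passages, I will compare growth and verify the fluorescence by staining for OCT4 and SOX2.

Of the four treatments, only CHIR99021 alone should go dark, making it my calibration condition. Rescue by IWR-1 would tie that loss to WNT.

Reports from other labs are mixed, so the untreated wells need checking. If they fade, I will keep IWR-1 for maintenance and investigate feeder carryover or endogenous WNT.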